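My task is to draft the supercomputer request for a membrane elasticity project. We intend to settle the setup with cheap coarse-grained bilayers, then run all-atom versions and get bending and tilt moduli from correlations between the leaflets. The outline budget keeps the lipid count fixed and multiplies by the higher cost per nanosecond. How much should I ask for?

The lipid count stays fixed while the force field changes, and that catches my eye. The fit is limited by qd, the wavevector where leaflets decouple. In tensionless DPPC near 320 K, CHARMM36 puts it about 25% below MARTINI, so retaining the same usable wavevectors takes nearly twice the lipids. Our membranes may need a similar increase. Buying more nanoseconds buys no new wavevectors.

I'll schedule an atomistic trial run and get C(q) = Re⟨h₊(q)h₋(q)*⟩ from its leaflet heights. Fitting L²q⁴C(q)/kT ≈ (1/κ + q²/κθ)[1 − (q/qd)⁴] below 0.9qd gives both moduli and qd for box side L. That interval must contain at least four distinct nonzero values of (2π/L)√(i² + j²), with i and j integers, and the moduli must hold across blocks and cutoffs.

For an undersized CHARMM36 DPPC box, about 1,800 lipids might suffice. Its longest undulations can also relax much more slowly than coarse-grained ones.

I'll request the trial run plus production at double the lipid count, and spend the extra only if the original box fails.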